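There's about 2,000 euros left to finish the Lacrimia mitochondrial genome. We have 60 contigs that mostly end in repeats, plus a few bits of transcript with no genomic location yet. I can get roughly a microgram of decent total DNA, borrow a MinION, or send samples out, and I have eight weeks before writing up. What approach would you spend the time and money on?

Borrow the MinION and sequence the total DNA without amplification. Contigs ending in repeats need reads that span them, and since diplonemid mitochondrial genomes consist of many circles sharing noncoding sequence, your 60 contigs may largely be separate chromosomes. Allow roughly 1,400 to 1,600 euros for one R10.4.1 flow cell, a ligation kit and enzymes, keeping the rest for PCR and Sanger sequencing. Borrowing a few kit reactions would save hundreds.

- In weeks one and two, order reagents and check the DNA by Qubit and gel. Estimate the mitochondrial fraction from your existing reads: even 2% of a 5 Gb run gives 100-fold coverage of a megabase. Reserve 150 ng for PCR.
- In week three, prepare and run the library. Intact circles cannot take adapters, so gently shear about half the DNA and pool it with the rest. Use Short Fragment Buffer and skip size selection to retain small chromosomes.
- In weeks four and five, basecall with Dorado's super accuracy model, group reads by the unique part of each contig and build a consensus per group. Try Flye too, but expect it to collapse shared repeats.
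- In week six, check doubtful circles with outward-facing PCR from unique sequence, leaving two weeks spare.

Start on the unplaced transcript pieces today. Short ones may be the ends of modules you already have, since dense editing can cut alignments short. Extend both neighbouring modules into their genomic flanks without gaps, in transcript orientation, allowing A-to-G and C-to-T changes from DNA to cDNA. If a piece fits, enlarge that module, though a few bases can match by chance. Leftover T runs at junctions may be added U tracts, which have no genomic template. Search the remaining pieces against contigs and raw reads, old and new, using blastn-short with G recoded as A and T as C in both query and target, recoding each target strand separately. Check hits against the original bases and list anything left as unassigned.

If the circles are likely to be only a few kilobases, choose the rapid kit instead, since its transposase opens circles and needs only about 100 to 200 ng. It is also the fallback after a poor ligation run, if you can spare the DNA. Outsourced low-input PacBio HiFi is better for nearly identical repeats, but I'd choose it only with a quote within budget and delivery within four weeks.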